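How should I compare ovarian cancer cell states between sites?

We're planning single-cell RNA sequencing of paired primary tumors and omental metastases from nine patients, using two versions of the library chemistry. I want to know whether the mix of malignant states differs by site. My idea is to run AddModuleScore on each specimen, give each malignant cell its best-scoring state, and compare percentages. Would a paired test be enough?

A paired test suits the design, but the labels going into it matter more. Subtracting controls doesn't reliably put different Seurat signatures on the same scale. With related states, one list can win regardless of identity, so both sites could appear dominated by one state while a real difference goes unseen. Adjusted Neighborhood Scoring (ANS) labels ovarian cancer states more accurately, and I would use it as follows.

1. Put the log-normalized malignant cells from every specimen into one matrix. Joint scoring reduces score variation between tumors and shifts due to chemistry, although it's an open question whether pooling itself improves labels.
2. Rank genes by mean expression across that matrix. Remove any markers in the top 50, since they lack suitable controls.
3. For each remaining marker, take the 100 neighboring non-marker genes whose combined mean best matches its own.
4. In each cell, subtract the mean of those controls from the marker. Average the differences over the list, and assign the state with the largest result.
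5. Calculate state fractions per specimen and compare sites within patients, correcting for the number of states tested.

If you also run your original scoring, average each signature over all cells and within groups identified independently of the scores. Unequal overall means, with one signature winning in every group, are a reason to compare those labels against ANS. If each group's own signature wins, the choice is less likely to matter.

Even with ANS, expect balanced accuracy of only around 60% for ovarian states. No scoring method rescues unspecific markers. If your lists come from a separate study, or a listed state is absent from your data, ANS's edge hasn't been demonstrated, so inspect marker expression in the assigned groups.

Run your paired test on pooled ANS labels, and confirm any modest site difference by staining before you build on it.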